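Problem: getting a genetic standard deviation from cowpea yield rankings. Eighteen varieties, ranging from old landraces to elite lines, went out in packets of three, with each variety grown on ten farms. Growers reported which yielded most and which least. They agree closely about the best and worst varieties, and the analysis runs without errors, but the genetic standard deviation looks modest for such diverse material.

Suspect an underestimate. Varieties that nearly always win or lose receive huge variances when their means are estimated. Weighting by inverse variance in the second stage then almost removes both tails. Plot each variety's quasi-variance (its reference-independent error variance) against its mean, and look for soaring ends. If genetic SD could be around twice residual SD or more, you may need over 100 farms per variety; below that, about 30 generally suffice. Keep the extreme varieties, since deleting them also narrows the spread. Add farms, or report only the order.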